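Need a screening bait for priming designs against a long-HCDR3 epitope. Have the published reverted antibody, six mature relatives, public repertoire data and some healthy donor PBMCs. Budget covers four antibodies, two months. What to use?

Use a panel built around repertoire-derived precursors, because the reverted antibody probably retains mature junctions that few naive cells share.

1. Make the published revertant as your starting bait, but first settle any ambiguous D-J residue. Search long HCDR3s from unexposed donors for that junction with the position as a wildcard, counting each clonotype once per donor. Take the commonest residue, even if it may weaken binding, treating it as uncertain if donors disagree.
2. Make two chimeras with naive repertoire HCDR3s from different donors, using germline V genes. Match length, D reading frame and the position of the motif your six relatives share, but vary the junctions.
3. Make the least mutated relative as a folding control and stepping stone.

Order all four this week, screen with multimers, and favor designs that also bind a chimera. If neither chimera binds, evolve on the revertant and retest, since those loops may be incompatible. Save the PBMCs for month two, testing your best design against its epitope knockout. A blank from a small sample won't exclude rare precursors.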